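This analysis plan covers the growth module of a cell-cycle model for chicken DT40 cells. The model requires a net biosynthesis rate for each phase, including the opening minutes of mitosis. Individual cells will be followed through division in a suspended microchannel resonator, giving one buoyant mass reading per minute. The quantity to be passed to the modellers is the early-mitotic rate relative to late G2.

Buoyant mass counts dissolved solutes as well as macromolecules, and animal cells swell on entering mitosis. The raw slope can therefore overstate biosynthesis even when translation also rises.

We will compare vehicle with the sodium–proton exchange inhibitor EIPA, initially 10 µM, present continuously from one to four hours before mitosis. Volume or density must confirm suppressed swelling, G2 growth must be preserved, and entry timing must be validated independently of swelling.

Each cell's ratio will be its slope over the first 15 mitotic minutes divided by its slope over the last 30 G2 minutes, both normalised to window mean mass. The model will receive the inhibited ratio. The difference between group means estimates the swelling-associated contribution.

This requires unchanged translation, tested by ten-minute O-propargyl-puromycin pulses with and without EIPA in unarrested prophase cells, normalised to same-sample G2. If translation also falls, we will declare the contributions inseparable. An excess surviving verified inhibition favours biosynthesis.

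Supporting evidence is limited to one mouse line and one imperfectly specific drug, so we will assume no fixed correction.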